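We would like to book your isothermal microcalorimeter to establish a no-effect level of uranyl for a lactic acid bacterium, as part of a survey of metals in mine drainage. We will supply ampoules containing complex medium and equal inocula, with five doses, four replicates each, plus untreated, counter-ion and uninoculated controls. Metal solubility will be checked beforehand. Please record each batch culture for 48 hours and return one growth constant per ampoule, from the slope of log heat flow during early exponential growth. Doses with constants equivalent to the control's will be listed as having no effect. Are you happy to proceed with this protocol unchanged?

The slope of log heat flow is a good growth constant while heat output per cell stays roughly steady, and four replicates with equal inocula should measure it well. The counter-ion and uninoculated controls cover the accompanying anion and chemical heat, while the solubility check addresses precipitation at the start. Oxygen depletion in sealed ampoules matters little for a fermenter.

What troubles me is letting that early slope stand for the whole culture. This works when a toxicant acts promptly and its availability stays constant. In complex medium, however, uranyl is largely bound by phosphate, peptides and other ligands, so being dissolved does not mean being available. A lactic acid bacterium then changes that chemistry as it grows, producing lactate and often lowering the pH by a unit or more. Uranyl speciation and cell binding are both sensitive to such changes, and the cells must increasingly cope with acid stress too. The early window samples the culture before most of this has happened.

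A dose could therefore leave the initial slope untouched yet lower the peak activity or end growth sooner. I cannot be sure of the size or even the direction of the speciation effect, since lactate also binds uranyl, but I consider a false no-effect listing a substantial risk. It would matter particularly for mine drainage, which is often acidic. Fortunately, the 48-hour recordings will already contain the evidence needed.

I am happy to run these ampoules, but I would change the analysis. I would return the full curves with peak heat flow and total heat alongside each growth constant, and list a dose as having no effect in this medium only if all three match the control within margins agreed beforehand.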